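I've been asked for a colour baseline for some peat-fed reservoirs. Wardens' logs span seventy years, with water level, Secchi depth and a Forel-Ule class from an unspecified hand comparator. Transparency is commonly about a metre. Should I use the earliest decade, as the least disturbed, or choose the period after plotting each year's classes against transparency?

An unspecified comparator has an unknown upper limit. Observers who run out of standards tend to take the nearest one or write nothing, and neither looks like an error afterwards. Peaty water matched against blues and greens would give me too green a baseline, making the reservoirs seem to have browned since.

The evidence for this is coastal and indirect, so here it's only a suspicion, but it favours plotting first. Forel-Ule is two sets joined, Forel for 1-11 and Ule for 12-21, and the wardens may once have owned only Forel. I'll find the Secchi depths at which recent readings commonly reach 12, starting at 2 m or less, and inspect every year's samples in that range. Any period with plenty of them but almost no Ule classes goes out whole as probably capped, whatever the logs omit. My baseline will start where those classes become consistent.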